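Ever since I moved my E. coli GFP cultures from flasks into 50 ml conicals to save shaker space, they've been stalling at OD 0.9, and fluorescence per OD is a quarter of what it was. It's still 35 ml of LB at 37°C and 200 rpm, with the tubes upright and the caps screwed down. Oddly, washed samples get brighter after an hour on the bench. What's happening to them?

They're running out of oxygen. A sealed, upright conical holding 35 ml barely mixes, so growth stalls early. GFP also needs oxygen to form its chromophore, which is why protein already made brightens on the bench.

Drop to 5 to 10 ml per tube, tilt to about 45 degrees and shake at 250 rpm, with vented caps or loose ones secured by tape. Run one beside your old flask setup to check that both OD and fluorescence recover. If they still lag, or you need all 35 ml, use 250 ml flasks.

For samples in hand, an hour or two of shaking in PBS with chloramphenicol lets GFP mature without new synthesis. I'd still repeat any quantitative comparisons, because oxygen starvation changes expression too.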